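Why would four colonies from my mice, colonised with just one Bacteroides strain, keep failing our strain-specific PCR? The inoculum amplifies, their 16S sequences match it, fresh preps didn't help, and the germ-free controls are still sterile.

My best bet is that they are your strain and have lost the PCR target in the mouse. Strain-specific markers often lie in prophages, conjugative elements or plasmids, which can be lost during colonisation. However, matching 16S supports only the species, and sterile controls don't exclude a contaminant that arrived with the inoculum.

I would consider these causes in order.

1. The target has been deleted or its element lost. Check its genomic neighbourhood and amplify with primers flanking the suspected element. A short empty-site product confirms excision, and the fix is to move your assay to a stable chromosomal marker.

2. The target has rearranged. Bacteroides has many invertible regions, particularly around capsule and surface protein loci, so primers spanning an inversion boundary can fail in single colonies while the mixed inoculum amplifies. An insertion sequence can also interrupt the product. Try a short amplicon wholly within the target gene, and redesign away from the boundary if that works.

3. The inoculum contained a second strain of the same species, or an existing marker-negative variant. A bulk PCR would still be positive. Streak the frozen inoculum and test 20 to 30 colonies, remembering that a rare variant could escape this screen and still expand in mice. If it is mixed, rebuild the stock from a verified colony.

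The quickest first step is to test the four colonies for two or three other strain-specific loci far from the original target. Include the inoculum as a control, and run 16S on the same preps to confirm that they amplify. If the other markers are present, you almost certainly have your strain with a local change. If all are absent, suspect another strain.

If doubt remains, sequence one or two colonies alongside the inoculum. A descendant should differ by a handful of SNPs, and an unrelated strain usually by thousands. Freeze all four now and note their cages, since the same loss arising independently could indicate selection in the gut.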